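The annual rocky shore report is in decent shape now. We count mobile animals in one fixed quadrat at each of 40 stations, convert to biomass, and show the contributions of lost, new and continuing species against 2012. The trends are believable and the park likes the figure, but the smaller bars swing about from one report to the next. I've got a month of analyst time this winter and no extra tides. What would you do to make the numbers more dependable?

I'd spend the month on a noise baseline, pooling and error bars. With one quadrat, animals that simply wander in or out count as new or lost species, which probably explains the swings.

1. Audit names and biomass conversions, and check whether a few large crabs or starfish drive the jumps.
2. Randomly split each quadrat's individuals into two halves within each year. Partition one against the other for your zero-year baseline, then compare years using those same halves, reporting biomass per half-sample. Look for bars growing beyond that baseline. Clumping can make it too low, so check against any duplicate quadrats.
3. Pool stations by shore or tidal zone before partitioning, noting that "lost" now means lost from that group.
4. Compare 2012 to 2014 with the latest three years, keeping effort equal.
5. Bootstrap whole stations with their histories, about 2,000 times, for 95% intervals on each bar.
6. Shuffle years within stations to test for trend, but don't subtract those bars as noise, since they contain real change.

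Rerun past reports this way. If the small bars still swing, merge them into net turnover.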